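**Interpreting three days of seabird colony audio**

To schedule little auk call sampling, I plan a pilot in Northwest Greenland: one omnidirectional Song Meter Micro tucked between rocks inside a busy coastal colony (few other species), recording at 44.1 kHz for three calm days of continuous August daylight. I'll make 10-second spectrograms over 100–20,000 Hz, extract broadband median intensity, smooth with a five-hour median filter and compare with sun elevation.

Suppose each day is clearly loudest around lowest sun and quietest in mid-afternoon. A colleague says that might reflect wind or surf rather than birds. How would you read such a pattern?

A little auk in August alternates between feeding at sea and attending the colony, where it calls from the rocks and circles in noisy flocks. Although the sun never sets, light and temperature still cycle enough to synchronise these trips. A passive recorder barely disturbs the bird, so it captures normal calls and wingbeats, often from metres away.

Wind and surf do contribute to broadband intensity, and a daily downslope breeze could survive five-hour smoothing. To create this pattern, however, it would have to rival a dense nearby chorus for hours, at the same time on all three days. That is unlikely in calm weather with a microphone sheltered among rocks. Surf is more distant and follows swell and tide, making it a poorer candidate still. Brief sounds, such as cracking ice, scarcely move the medians.

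The pattern is best read as a real daily rhythm in colony activity, with birds most present and active around lowest sun and many probably at sea in mid-afternoon. Listening to a few loud and quiet clips would readily settle the colleague's question. Call sampling should centre on the low-sun hours, bearing in mind that the pilot describes this colony at this stage of breeding.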